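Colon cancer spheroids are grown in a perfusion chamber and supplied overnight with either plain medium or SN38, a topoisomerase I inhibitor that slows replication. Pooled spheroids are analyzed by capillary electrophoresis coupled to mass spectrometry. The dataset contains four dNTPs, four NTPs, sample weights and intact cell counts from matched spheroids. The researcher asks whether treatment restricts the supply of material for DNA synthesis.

A dNTP pool reflects both production and consumption.

**What follows if ribonucleotide reductase keeps working?**

Stalled forks consume less, so dNTPs should build up, perhaps mainly dATP and dTTP. Evidence is mixed, so examine all four in these spheroids.

**What could falsely suggest restricted supply?**

Dead cells reduce nucleotides per milligram. SN38 can also roughly double or triple NTPs, lowering dNTP/NTP ratios.

**Which calculation avoids both errors?**

Divide each dNTP by intact cell number, then compare treated with control. Substitute summed NTPs as the denominator only after showing that they stay constant per intact cell.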